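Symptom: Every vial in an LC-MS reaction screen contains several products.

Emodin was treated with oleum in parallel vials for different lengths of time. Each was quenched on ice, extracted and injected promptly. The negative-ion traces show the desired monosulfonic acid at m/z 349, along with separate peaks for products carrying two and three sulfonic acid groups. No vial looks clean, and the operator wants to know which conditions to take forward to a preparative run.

Give each crude extract about three hours of stirring in acetonitrile/hexane at room temperature, then analyze it again. Once excess sulfur trioxide is gone, emodin's additional sulfonic acid groups come off, presumably by acid-catalyzed hydrolysis. The loss runs right through the disulfonated stage and ends at essentially one monosulfonic acid. Ranking vials by their first injections means optimizing a temporary composition.

For the preparative run, work as follows.

1. Use about 8 mL of oleum per mmol of emodin, and stir for 24 hours at room temperature. Pour carefully onto ice, extract with ethyl acetate, dry and evaporate.
2. Inject a sample at once and log the time since the quench. Acidic samples may keep changing in an autosampler queue.
3. Stir all the residue in acetonitrile/hexane. Avoid base washes and exhaustive drying beforehand, since leftover acid and water may drive the conversion.
4. At one and three hours, analyze the upper layer, the lower layer and any solid. A peak can shrink simply because its compound has moved to another phase.
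5. Confirm against an internal standard that the target increases. Watch for emodin itself at m/z 269, since a rise means that desulfonation has gone too far.
6. If you need mole fractions, use proton NMR, because these acids ionize with different efficiencies. Calculate xᵢ = (Iᵢ/nᵢ)/Σ(Iⱼ/nⱼ), where I is a resolved integral and n is its proton count.
7. When the heavier products have vanished, purify on silica with 10:1 ethyl acetate/ethanol. Look for [M−H]⁻ at m/z 349.00 and three aromatic protons, and locate the substituent by two-dimensional NMR.

The evidence is limited to emodin, and the contributions of solvent, acid and water have not been separated. Repeat the timed injections whenever you alter the substrate or workup.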